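Disable one function and you often disturb another, then charge the whole loss to the first. Starved Zymomonas bacteria make ATP when given acid. A mutant missing the catalytic part of ATP synthase doesn't, so the synthase seems responsible for everything. But that mutant, for unknown reasons, also makes ATP poorly by other routes. Your supposed blank has troubles of its own.

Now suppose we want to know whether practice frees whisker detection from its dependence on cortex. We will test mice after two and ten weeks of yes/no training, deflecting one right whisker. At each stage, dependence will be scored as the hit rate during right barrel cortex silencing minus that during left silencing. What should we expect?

Right-side silencing is our blank, and it too may be doing something, though by a different mechanism. Silencing ipsilateral to a stimulus can push mice toward "yes", and contralateral silencing toward "no", probably by unbalancing downstream competitors. Expect a possibly inflated score, in which a fading bias could pass for growing independence from cortex.

Not every lab finds this, so check. At both stages, silence left, right and both together, with equal light per site, and compare each with laser-off trials. Include trials without a stimulus. If opposite shifts in false alarms cancel bilaterally, follow the bilateral loss of sensitivity across training, and be prepared for a much smaller number.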